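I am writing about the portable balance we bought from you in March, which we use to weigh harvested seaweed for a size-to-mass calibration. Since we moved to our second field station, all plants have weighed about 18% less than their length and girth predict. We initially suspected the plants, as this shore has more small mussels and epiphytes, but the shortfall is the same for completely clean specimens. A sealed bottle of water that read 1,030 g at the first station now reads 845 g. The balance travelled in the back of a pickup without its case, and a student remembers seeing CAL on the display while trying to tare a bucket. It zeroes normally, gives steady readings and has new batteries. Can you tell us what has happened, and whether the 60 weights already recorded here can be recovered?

The balance was most likely recalibrated accidentally, with the bucket taken as the reference weight when CAL appeared. Your 60 weights are probably recoverable. The bottle reads 18% low, just like the plants, which suggests a constant proportional error. Transport damage to the load cell is less likely, given the normal zero and steady readings.

Please test it before recalibrating, as that would erase the evidence. With the balance level, set to grams and its pan unobstructed, weigh four or five known masses spanning your plants' range. Measured volumes of fresh water in a tared container will do, at 1 g per ml. Also weigh the bottle at the centre and each corner of the pan.

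If everything reads about 0.82 of its true mass, multiply your weights by 1.219 (1,030 divided by 845), keeping the originals. This applies to all weights taken after the error began, which appears to be all 60. Then recalibrate with the mass specified in the manual and confirm that the bottle reads 1,030 g.

If the ratio varies with load or position, or calibration fails, the balance needs servicing. A repeatable error with load can still be corrected from your test curve, but one that varies with position leaves the weights approximate.

Weighing the bottle before each session will catch any recurrence.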